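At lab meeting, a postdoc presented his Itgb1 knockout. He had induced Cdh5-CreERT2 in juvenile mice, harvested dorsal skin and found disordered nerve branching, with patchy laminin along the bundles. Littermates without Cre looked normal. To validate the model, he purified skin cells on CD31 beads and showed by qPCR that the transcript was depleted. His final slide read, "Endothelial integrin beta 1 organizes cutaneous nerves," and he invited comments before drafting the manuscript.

The qPCR confirms deletion in endothelium, but the beads threw away the other main suspect. Perineurial cells wrap nerve bundles, lack CD31 and express enough Cdh5 to recombine with this driver. Losing a receptor there can reduce laminin and change branching. Littermates without Cre cannot reveal which population is responsible, and neither could Cre-only mice.

He should first cross in a sensitive reporter and repeat his induction unchanged. In thick sections stained for CD31 and neurofilament, he should step through the confocal planes of large bundles, looking for reporter-positive, CD31-negative sleeves that contain axons and S100β-positive Schwann cells. Fine terminals mostly lack these sleeves and would falsely reassure him. Tubular shape and VE-cadherin staining are shared with vessels.

Next, he should redo the validation on cells sorted by reporter. Perineurial cells carry Krt19, Slc2a1, Itgb4 and Perp but no Pecam1, and should not be mistaken for endothelial progenitors if a trajectory analysis suggests it. The worry fades only if they, and any labeled Schwann or mural cells, either do not express Itgb1 or keep it after tamoxifen.

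Failing that, the essential experiment is a second deletion that separates sheath from vessel. Krt19-CreERT does this, but it labels few sheaths, so a whole-field average would dilute any effect. He should score branch points per reporter-positive nerve structure against controls that also carry the reporter. The animals must share a hair cycle stage, and he must check follicle structure and cycling because follicles recombine too. A matching defect would support perineurial involvement. Its absence would not establish an endothelial cause, which requires a driver demonstrated to leave perineurium untouched.

Support for sheath effects on branching remains limited, so he should not simply swap one attribution for the other. For now, the slide should read, "Itgb1 is required in Cdh5-expressing cells; endothelial and perineurial contributions have not been separated."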